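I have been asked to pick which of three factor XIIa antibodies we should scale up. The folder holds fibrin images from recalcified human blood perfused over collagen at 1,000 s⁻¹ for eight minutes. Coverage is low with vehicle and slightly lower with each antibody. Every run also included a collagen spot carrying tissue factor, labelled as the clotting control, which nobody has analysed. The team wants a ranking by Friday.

Collagen alone leaves too little fibrin to separate these antibodies, so I will make the tissue factor spot my primary readout. Fibrin there can remain partly dependent on factor XIIa, and inhibition can remove more of it in absolute terms. For each donor and surface, I will subtract antibody coverage from vehicle coverage and report the baseline alongside. Results differ between laboratories, so before ranking anything I must confirm that corn trypsin inhibitor, the reference blocker, lowers fibrin on that spot. If it fails, I will adjust the tissue factor and rerun.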